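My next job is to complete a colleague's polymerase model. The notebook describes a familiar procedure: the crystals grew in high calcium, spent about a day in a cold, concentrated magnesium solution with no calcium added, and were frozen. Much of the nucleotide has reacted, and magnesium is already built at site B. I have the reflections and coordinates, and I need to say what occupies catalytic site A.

I'm tempted to type magnesium, but A could still be some 70-80% calcium left from growth. Site B can exchange without it, and product only tells me that chemistry happened sometime before freezing.

I'll begin with calcium at 0.7 and magnesium at 0.3, then refine them apart from B and product, with ligand-like B-factors and a total no greater than one. That ratio has little evidence behind it, so I'll try other starts and look for calcium's extra density and anomalous signal before settling on a label.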